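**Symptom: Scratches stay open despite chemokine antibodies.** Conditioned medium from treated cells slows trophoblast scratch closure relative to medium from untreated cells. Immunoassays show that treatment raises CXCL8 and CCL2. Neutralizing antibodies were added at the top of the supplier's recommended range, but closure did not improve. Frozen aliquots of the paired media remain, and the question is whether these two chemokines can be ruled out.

**Possible cause:** They cannot be ruled out yet. Migration appears to depend on baseline CXCL8 and CCL2 while being inhibited by an excess. Near-complete blockade can therefore slow cells by itself and conceal a rescue. Supplier doses describe blockade, whereas you need the dose that returns signaling to its control level.

**Procedure:**

1. Measure both chemokines in each pair of media. Estimate the share to remove as 1 − control/treated, so that a doubling suggests half. This untested guide ranks batches but does not give an antibody concentration.
2. Titrate in the scratch assay itself, for example at 0, 0.125, 0.25, 0.5, 1 and 2 µg/mL. Move the range to suit potency and load. Keep steps twofold or smaller, because one doubling can overshoot.
3. Test the antibodies separately and combined. The combination may require less of each.
4. Run every dose in treated and control medium. This is essential, since the control reveals when you are removing signal the cells need.
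5. Include isotype wells matched for total IgG in both media, plus a serum positive control.
6. From percentage closure, calculate rescue = (treated with antibody − treated with isotype)/(control with isotype − treated with isotype). Never use an antibody-slowed control as the target.
7. Select the lowest dose that brings rescue close to 1 without slowing the control.
8. Verify that dose and its neighbors on independent batches. Titrate again when chemokine levels or the readout change.

**Interpretation:** Suspect over-neutralization if rescue fades at higher doses, controls slow and isotype does nothing. If controls slow but nothing rescues, try lower and intermediate doses before pursuing other mediators. If full blockade leaves controls unaffected, saturation is reasonable.

**Limits:** The bell-shaped response is inferred from sparse evidence, and nonspecific antibody effects remain possible. Test it by adding increasing amounts of recombinant chemokines to control medium.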